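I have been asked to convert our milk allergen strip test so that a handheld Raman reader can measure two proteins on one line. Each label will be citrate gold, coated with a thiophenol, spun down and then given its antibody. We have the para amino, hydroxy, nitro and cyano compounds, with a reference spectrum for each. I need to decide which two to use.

Before these labels reach a strip, they must survive in suspension, where charge keeps them apart. Thiols displace the citrate supplying that charge. Amino and hydroxy look reassuringly polar, but they donate electrons and promote aggregation, whereas electron-withdrawing groups preserve more negative charge. So I should rank by Hammett σp first and compare spectra second. That gives me nitro (0.78) and cyano (0.66), well separated at 1336 and 2225 cm⁻¹. The ranking rests on few compounds, so after spinning and resuspending I will compare absorbance with identically handled uncoated gold.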